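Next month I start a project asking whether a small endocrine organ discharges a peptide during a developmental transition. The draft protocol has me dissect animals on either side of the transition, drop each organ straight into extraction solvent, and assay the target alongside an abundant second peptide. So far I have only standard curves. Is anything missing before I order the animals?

Add an inspection before the organ enters the solvent, because afterward you cannot see what was missing. A target confined to a delicate region can vanish through dissection, and a stage that is harder to dissect will then appear to have secreted it. Crab pericardial organs show how serious this can be: losing the bars rich in ecdysis-triggering hormone can cut its yield about twentyfold while widely distributed peptides change little.

Begin with whole-mount double labeling. Your second peptide qualifies as a recovery control only by sharing the target's location, however abundant it is. Turn the map into a checklist of required structures, exclude organs using that checklist alone, and report exclusions for each stage. Also compare whole and purposely trimmed organs at one stage to size the artifact.

Apply 1 − (after / before) only to verified organs collected close to the transition, and stain spare ones for emptied terminals. Confirm release in closely timed blood samples, checking peptide identity by HPLC. Where completeness stays uncertain, present amounts with that caveat and no percentage.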